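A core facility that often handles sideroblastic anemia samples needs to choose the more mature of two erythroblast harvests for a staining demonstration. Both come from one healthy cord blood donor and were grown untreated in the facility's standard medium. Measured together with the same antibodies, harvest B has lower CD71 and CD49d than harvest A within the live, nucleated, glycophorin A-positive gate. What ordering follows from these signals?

Begin with what produces the fluorescence. For either marker, write the background-subtracted signal as M = k × f(s) + d. Here k reflects staining and instrument response, f(s) is normal surface abundance at stage s, and d is any shift caused by a perturbation independently of stage. During terminal differentiation, f declines.

With shared staining and settings, subtraction gives M(B) − M(A) = k × [f(sB) − f(sA)] + [dB − dA].

A lower signal therefore implies a later stage provided that the last bracket is negligible. That condition can fail when one culture is heme deficient or iron loaded. Both markers may then shift downward together, even in younger cells, and the direction must come from morphology checked by metabolic rescue.

These harvests, however, are untreated cells from one healthy donor in standard medium. Neither has such a perturbation, so the last bracket drops out. Since k is positive, f(sB) is smaller than f(sA), which places B later in differentiation.

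Use the ordinary marker gates and choose harvest B as the more mature sample.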